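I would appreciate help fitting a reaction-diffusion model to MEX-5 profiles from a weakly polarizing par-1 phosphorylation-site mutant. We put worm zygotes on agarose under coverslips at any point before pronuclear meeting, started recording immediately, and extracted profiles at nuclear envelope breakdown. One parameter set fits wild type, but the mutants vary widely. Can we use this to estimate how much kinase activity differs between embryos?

Sort the movies by stage at mounting before fitting. Compression during polarity establishment can add variability in a weak mutant even when controls are consistent, and your model would call that kinase variation.

Using only the opening transmitted-light frames, retain embryos of either genotype already at maternal pronuclear migration or beyond when covered. Drop younger and uncertain cases, even those showing both pronuclei. Replace them with zygotes that polarized in the uterus, then refit.

Only one allele underlies this caution, so check whether your early and late mounts differ in mean or spread.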